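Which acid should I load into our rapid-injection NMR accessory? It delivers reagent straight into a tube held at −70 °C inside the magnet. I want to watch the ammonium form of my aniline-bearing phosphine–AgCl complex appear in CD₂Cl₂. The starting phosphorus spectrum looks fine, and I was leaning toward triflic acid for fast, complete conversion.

Inject one equivalent of HCl in dioxane. Cold injection is unlikely to stop triflic acid from precipitating AgCl and leaving phosphonium salt. Extra chloride keeps silver attached, most likely as an ammonium dichloroargentate zwitterion.

Don't discard a sample whose new phosphorus peak is featureless. Bring the probe to −60 °C, then −50 °C, and look for a broad doublet with proton decoupling on, which shows bound silver. Expect decay if you go warmer. This is known for only one ligand, so repeat scans to check that yours is stable.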